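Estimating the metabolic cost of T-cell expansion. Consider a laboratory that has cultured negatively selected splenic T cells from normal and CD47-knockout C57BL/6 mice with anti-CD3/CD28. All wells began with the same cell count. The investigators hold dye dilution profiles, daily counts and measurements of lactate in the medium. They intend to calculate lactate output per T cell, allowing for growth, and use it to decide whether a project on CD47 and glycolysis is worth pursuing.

A rate per T cell is meaningful only when the identity of the cultured cells is known. Depletion through CD49b, CD11b and B220 spares immature NK cells that lack these antigens, and CD47-deficient spleens are richer in them. Knockout wells may thus start with fewer T cells, lowering total lactate. The NK cells then divide alongside the T cells, more actively in knockouts, and contribute lactate of their own. Normalizing to total counts cannot separate these effects.

Composition should be measured in both genotypes with CD3, CD4, CD8 and NK1.1 antibodies, first on the fresh isolate and then at collection. In the isolate, carryover is the percentage of live singlets that are CD3−CD4−CD8− and NK1.1+. The number to seed is the intended T-cell count divided by the CD3+ fraction. At collection, growth is assessed among NK1.1-negative CD4+ and CD8+ cells, as activation reduces surface CD3.

No gate, however, can assign secreted lactate to its source. The metabolic difference should therefore be reproduced with identically sorted CD4+ and CD8+ cells before the project proceeds. The size of this distortion has not been established, and running sorted and kit-enriched cells in parallel will reveal its local importance.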